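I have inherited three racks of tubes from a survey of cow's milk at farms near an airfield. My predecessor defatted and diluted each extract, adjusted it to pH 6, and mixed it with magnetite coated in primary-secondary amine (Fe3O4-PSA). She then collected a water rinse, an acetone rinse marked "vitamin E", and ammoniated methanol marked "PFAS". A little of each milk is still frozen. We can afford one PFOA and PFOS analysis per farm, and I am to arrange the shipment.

Her labels would make sense for a weak anion-exchange cartridge, which holds PFAS through organic solvent until ammonia releases them. These particles seem to rely partly on hydrophobic attraction, though, and plain acetone strips long-chain PFAS from them in 30 seconds. The "vitamin E" tubes probably contain most of the PFAS. The last tubes probably hold only the remainder and could make a contaminated farm look clean.

So I will send the acetone, in polypropylene vials without PTFE liners, and keep everything else. Vitamin E probably came off in the same fraction, so it needs its own portion of eluate or milk.

For the controls and any repeats, I will work as follows.

1. I will add labelled standards to 2 g of milk and extract with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride.
2. I will centrifuge, freeze the supernatant at −20 °C for an hour, and filter, so that the fat is removed before loading.
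3. I will dilute 1 mL twentyfold with water, adjust to pH 6, vortex with 20 mg of particles for ten minutes, and collect them magnetically.
4. I will sonicate them in 2 mL of acetone for 30 seconds, remove them, evaporate nearly to dryness under nitrogen, and redissolve in 200 µL of methanol.

The evidence comes from one laboratory's particles, and the split between successive fractions is inferred. Before shipping, I will put spiked milk, unspiked milk and blanks through her sequence and measure every fraction. For this check the labelled standards go in after elution, since earlier addition would conceal losses. Absolute recovery is 100 × (found − unspiked) / added, allowing for the aliquot. The finished method should give corrected recoveries of 70–120%, with relative standard deviations below 20%.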